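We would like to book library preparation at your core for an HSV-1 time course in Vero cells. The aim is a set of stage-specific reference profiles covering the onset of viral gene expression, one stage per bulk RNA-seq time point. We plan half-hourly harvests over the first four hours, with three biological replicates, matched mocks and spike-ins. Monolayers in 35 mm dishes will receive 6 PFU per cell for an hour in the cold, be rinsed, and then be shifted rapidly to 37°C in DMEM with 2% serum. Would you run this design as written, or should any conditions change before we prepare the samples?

For a bulk time point to represent one stage, most cells contributing viral RNA must be at that stage together. At 6 PFU per cell, Poisson statistics leave well under 1% uninfected, so coverage is adequate. Cold binding, rinsing and rapid warming should align entry reasonably well, and four hours is too short for secondary spread to matter.

Aligned entry, however, does not ensure aligned transcription. Capsids must still reach nuclear pores and release genomes, which must then escape host repression. Cells differ in genome dose, delivered VP16 and cell cycle state, and feedback through ICP0 and ICP4 can magnify those differences. Onset is therefore likely to vary between cells by more than the half-hour sampling interval, possibly by hours.

A two-hour dish could then contain silent cells, cells expressing immediate early genes and cells well into early expression, with the most advanced contributing disproportionately many viral reads. Replicates would reproduce that mixture faithfully, and neither mocks nor spike-ins would expose it. The curves could look smooth and correctly ordered without any sample representing a single stage. More virus might narrow the spread but would probably also compress the cascade, while closer sampling would not separate the cells.

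The design should give a good population time course, but it is unlikely to deliver one stage per sample and should change before booking. The better plan is to keep the infection conditions, collect fewer time points for single-cell RNA-seq, and build each reference by pooling cells with similar viral expression. First run a small RNA FISH pilot for ICP4 and an early transcript such as UL29, to measure the spread and choose the harvest times.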